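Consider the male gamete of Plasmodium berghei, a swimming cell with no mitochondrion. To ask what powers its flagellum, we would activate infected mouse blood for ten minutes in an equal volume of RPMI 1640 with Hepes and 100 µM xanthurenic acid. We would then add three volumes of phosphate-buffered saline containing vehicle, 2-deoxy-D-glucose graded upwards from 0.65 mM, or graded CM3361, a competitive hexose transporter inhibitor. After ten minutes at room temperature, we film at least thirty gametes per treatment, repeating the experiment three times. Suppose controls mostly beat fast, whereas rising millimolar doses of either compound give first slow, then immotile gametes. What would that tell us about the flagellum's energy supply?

Without a mitochondrion, glycolysis is the obvious source of ATP, so I want to know whether these treatments really test it. RPMI contains about 11 mM glucose and blood somewhat less, leaving roughly 2–2.5 mM after the fourfold dilution. Competitors would plausibly need substantial concentrations against that, so millimolar doses are not suspicious in themselves. Adding them after activation also largely separates swimming from gamete formation.

Could they simply be poisoning the cells? CM3361 is a glucose derivative with a greasy chain, so I can imagine membrane damage at its highest doses. But deoxyglucose is a small, polar sugar with no detergent character, and a few millimolar adds little osmotically to a medium near 300 mOsm. Toxicity would require two different off-target effects to produce the same slowing and arrest within ten minutes. Shared interference with glucose use is much more likely.

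I also consider that deoxyglucose consumes ATP when phosphorylated, so it might drain energy from any source. However, a transport inhibitor should not create that sink, and it gives the same result.

I would conclude that the flagellum is powered by glycolysis, fed by continuing uptake of external glucose through the hexose transporter, with too little stored fuel to sustain normal beating for long. The progression from fast to slow to immotile fits a dwindling ATP supply. Rescue with excess glucose would strengthen this reading, particularly for CM3361, although the experiment would not show where in the gamete the ATP is made.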